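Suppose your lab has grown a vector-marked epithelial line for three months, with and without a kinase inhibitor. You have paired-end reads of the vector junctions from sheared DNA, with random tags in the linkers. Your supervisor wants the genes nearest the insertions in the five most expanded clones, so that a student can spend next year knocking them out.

That gene list depends on which clones survive your analysis. One clone's reads share a flank, so a local mismatch with the reference can push them all below BLAT's 95% identity cutoff, deleting your best candidate. Use BWA-MEM, and filter on mapping quality, three perfect genomic bases at the junction and 60 aligned bases. Check that known clones come through, since the evidence for this dropout comes from one line. Then measure expansion by each site's share of distinct tags. Big clones run out of shear lengths, so counting lengths understates their growth even after correction.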